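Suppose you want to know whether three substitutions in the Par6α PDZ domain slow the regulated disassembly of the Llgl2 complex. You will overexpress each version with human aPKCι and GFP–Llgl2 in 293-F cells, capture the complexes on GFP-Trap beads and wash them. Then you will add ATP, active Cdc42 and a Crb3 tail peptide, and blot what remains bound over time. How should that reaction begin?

Begin with Mg-ADP. Washed wild-type complex doesn't wait for its regulators: ATP alone removes roughly four-fifths of the aPKC–Par6 within minutes, so an unresponsive mutant could look normal. Preload with 10 µM ADP in 10 mM MgCl2, then add 100 µM ATP at 16 °C, with and without regulators. Efficient release now needs both. Slow ADP exit probably explains this, but your blot measures dissociation, not nucleotide exchange. Check that each mutant mostly stays bound with ATP alone, then compare their regulated release from preloaded beads.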